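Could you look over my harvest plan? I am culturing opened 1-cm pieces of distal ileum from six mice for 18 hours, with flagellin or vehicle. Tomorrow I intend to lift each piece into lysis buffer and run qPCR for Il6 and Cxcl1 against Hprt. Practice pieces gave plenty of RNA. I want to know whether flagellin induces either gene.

Keep the medium too. Villi detach overnight and can carry the entire detectable response, while the remaining wall gives plentiful RNA and looks unresponsive.

Chill the plate, rinse each piece and well with cold PBS, and pool the rinses with that well's medium using a wide-bore tip. Try spinning at 500 × g for five minutes at 4 °C, checking a spare pellet microscopically for villi. Lyse pellet and wall separately, since pooling dilutes induction. Within each mouse, compare pieces matched for Peyer's patches, because villi from patch-bearing pieces can respond more strongly.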